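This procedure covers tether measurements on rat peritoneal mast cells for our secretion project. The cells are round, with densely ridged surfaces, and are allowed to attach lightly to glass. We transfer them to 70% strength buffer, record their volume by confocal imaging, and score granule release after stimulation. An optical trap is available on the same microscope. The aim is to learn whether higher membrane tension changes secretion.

Do not label diluted buffer as the high-tension condition until you have measured a rise. Surface folds can apparently supply area at nearly constant tension, so visibly swollen cells may be no tighter.

1. Compare the area needed with the area stored, because this sets your prediction. Use A/A₀ = (V/V₀)^(2/3). A 40% volume gain needs about 25% more surface. Estimate the reserve from electron micrographs, or by comparing capacitance-derived area with that of a smooth sphere. If it comfortably exceeds demand, predict an after-to-before force ratio near 1.0, even for cells with low resting force.

2. Pull tethers from each cell before and after dilution, because cells differ at baseline. Measure volume separately with matched timing and attachment, and include an isotonic exchange to reveal flow effects.

3. Decide what size of change would matter, and collect enough pairs for the confidence interval to exclude it if force stays flat. Nonsignificance alone leaves small or brief rises possible.

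4. Include a treatment known to alter tether force, such as actin disruption. This shows that the instrument can detect a change.

5. Calculate apparent tension as T = F²/(8π²κ), where F is tether force and κ is bending rigidity. At constant κ, 10% more force means 21% more tension. The value includes membrane–cortex adhesion.

6. If you need a rise, dilute progressively until force leaves its plateau. Confirm dye exclusion, since damage can mimic secretion.

7. Link secretion to tension only where tension measurably changed. Dilution also alters shape, curvature and ionic strength, so cross-check with another deformation, such as confinement.

This guidance rests on mildly shocked neutrophil-like cells, in which unfolding was inferred. Reports from other laboratories are mixed, so verify the response in mast cells before starting the secretion series.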